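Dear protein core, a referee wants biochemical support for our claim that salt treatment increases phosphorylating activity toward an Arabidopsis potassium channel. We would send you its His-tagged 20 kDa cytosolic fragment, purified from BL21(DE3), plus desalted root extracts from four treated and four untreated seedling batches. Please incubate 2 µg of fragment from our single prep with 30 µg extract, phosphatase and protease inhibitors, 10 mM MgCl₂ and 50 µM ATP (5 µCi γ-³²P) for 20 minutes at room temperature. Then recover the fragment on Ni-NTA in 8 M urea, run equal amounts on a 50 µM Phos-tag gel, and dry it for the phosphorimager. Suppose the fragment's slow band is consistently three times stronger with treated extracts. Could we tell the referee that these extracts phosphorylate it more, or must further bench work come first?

The first thing I'd ask is whether the slow band could reflect something other than phosphate added by your extracts. Any modification picked up in BL21(DE3) would be unlabelled and common to all reactions, since you are using one prep. The phosphorimager sees only ³²P incorporated during the incubation, so a mobility change from oxidation or clipping could not create signal by itself.

Could the label be on a root protein instead? Crude extracts will phosphorylate plenty of their own proteins, but Ni-NTA recovery in 8 M urea strips away noncovalent partners. A contaminant would have to bind the resin while denatured and also migrate with your fragment, and nothing here points to that. Loading equal amounts of recovered fragment deals with differences in recovery or degradation.

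Next I'd consider whether the reactions are comparable. Different endogenous ATP pools could dilute the label unequally, and carried-over salt could affect the enzymes, but desalting removes both. Extract protein is matched, and a consistent threefold difference across four batches per condition is hard to attribute to one odd preparation.

That leaves ATP consumption and residual phosphatase activity, which could differ between extracts, along with the chance that 20 minutes is beyond the linear range. These would matter if you claimed a threefold rise in a particular kinase's specific activity. Your claim is about net phosphorylation by the extracts under fixed conditions, which is what this assay measures, and approaching a plateau would tend to shrink the difference.

So yes, I'm confident you could answer the referee without further bench work. Tell them that extracts from salt-treated roots phosphorylate the channel's cytosolic fragment more in vitro, with about threefold more ³²P in the shifted band across four batches per condition.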